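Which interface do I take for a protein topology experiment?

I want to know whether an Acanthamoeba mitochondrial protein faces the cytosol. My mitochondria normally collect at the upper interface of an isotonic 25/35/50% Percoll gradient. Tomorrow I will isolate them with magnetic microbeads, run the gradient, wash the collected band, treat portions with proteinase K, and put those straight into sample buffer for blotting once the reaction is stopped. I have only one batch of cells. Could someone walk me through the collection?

Best answer: A hasty reply of "proteinase K, so collect lower" would send you to the wrong interface and leave most of your mitochondria in the tube.

That advice belongs to mitochondria digested before loading. They can sink from 25%/35% to 35%/50% while remaining intact, probably because the enzyme frees them from buoyant fragments of other organelles. Yours meet the enzyme only after leaving the gradient, so it cannot affect where they band. Microbeads do not change which interface they reach either. Collect at 25%/35% as you always have.

1. Mix stock Percoll with an equal volume of double-strength buffer to give 50% Percoll in 0.28 M sucrose. Dilute portions with isotonic buffer to 35% and 25%.
2. Layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25%, and load the gently resuspended sample on top.
3. Spin in a swinging-bucket rotor at about 42,000 g for 60 minutes at 4 °C.
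4. Puncture the wall with a syringe needle and withdraw about 2 mL at the 25%/35% interface.
5. Add 12 mL of isotonic buffer and pellet at 15,000 g for 10 minutes. Use buffer without protease inhibitors for this wash and for resuspension.
6. Divide the suspension into portions receiving no enzyme, enzyme alone at several doses, and enzyme plus detergent. Incubate for 10 minutes at room temperature.
7. Chill, add PMSF to 0.5 mM, and heat promptly in sample buffer once the enzyme is inhibited.
8. Blot for your protein, an exposed outer-membrane protein and an intermembrane-space protein.

Read the result at a dose that cleaves the surface marker and spares the intermembrane-space marker. Loss of your protein's signal there indicates that it is exposed on the outside. If it survives, the detergent lane tells you whether it can be digested at all.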